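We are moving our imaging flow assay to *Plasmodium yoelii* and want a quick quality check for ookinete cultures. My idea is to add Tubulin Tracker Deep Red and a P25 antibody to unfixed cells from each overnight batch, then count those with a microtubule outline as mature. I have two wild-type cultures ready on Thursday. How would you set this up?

First, split a culture and test whether the dye gets in. Give half 250 µg/mL L-α-lysophosphatidylcholine for 2 minutes and wash, leaving the rest untreated. In *P. berghei*, mature intact ookinetes stay almost dark despite a full microtubule array, so your count could reject healthy batches. That evidence is thin, other labs' findings vary, and *P. yoelii* needs its own test.

For treatment, washing and staining, use PBS containing 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA. Give both halves Tracker at 1:2000 plus your antibody for 45 minutes at room temperature. Transfer to calcium- and magnesium-free Dulbecco's PBS, filter at 40 µm and image.

Outlines appearing only after treatment point to an entry barrier. If both halves label equally well, stain directly. If neither does, adjust dose and time, keeping the gentlest effective condition that preserves shape.

Even treated ookinetes may label only in part, so score maturity by P25 and elongation. Record the labeled fraction separately, and examine doubtful batches by fixed-cell immunofluorescence.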